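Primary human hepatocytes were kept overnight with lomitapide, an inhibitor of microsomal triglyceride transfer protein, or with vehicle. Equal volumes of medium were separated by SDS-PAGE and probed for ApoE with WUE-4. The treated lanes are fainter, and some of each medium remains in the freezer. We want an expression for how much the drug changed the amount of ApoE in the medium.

The natural first move is to divide treated intensity by vehicle intensity. Consider, though, how a band arises. Its signal is S = k × A × d, where A is the amount of ApoE, k is a constant for the blot, and d is detectability. WUE-4 detects sialylated ApoE poorly even after denaturation, and this class of drug can increase sialylation. The simple ratio therefore contains an unknown factor, d(treated) / d(vehicle).

Removing sialic acid makes d equal. Halve each medium sample and, before adding SDS, incubate one half with broad-specificity neuraminidase and the other with buffer for an hour at 37°C. Blot them together within the linear range, summing all ApoE bands. Once further digestion adds no signal, we can set d = 1 for the digested half, so the gain G = digested / mock equals 1 / d for the original sample. Hence:

A(treated) / A(vehicle) = mock ratio × G(treated) / G(vehicle).

The simple ratio holds only when the gains match. No general value of G is established, so measure it for every sample.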